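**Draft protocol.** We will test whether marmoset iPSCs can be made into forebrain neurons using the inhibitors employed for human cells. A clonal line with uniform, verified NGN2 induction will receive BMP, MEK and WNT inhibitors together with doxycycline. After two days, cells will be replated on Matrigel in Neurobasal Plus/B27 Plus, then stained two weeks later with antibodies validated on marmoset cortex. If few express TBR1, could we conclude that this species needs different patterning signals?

**Comments.** Poor antibody cross-reactivity would be the natural worry, but the validation on marmoset tissue deals with it.

The difficulty is that an early treatment is judged only after the cells have spent their most impressionable days in something else. Young cells respond to the whole sequence of cues they meet, so a later medium can make an effective treatment appear useless.

Here Plus comes between the inhibitors and the stain. In human NGN2 neurons, immediate exposure lowers TBR1 and favours a posterior identity even after successful forebrain patterning. Retinoids are a candidate cause, without proof. If marmoset cells share this response, you could blame the species for an effect of the medium. The brief overlap with doxycycline adds doubt, since these inhibitors are established as a pretreatment and are untested alongside induction.

Before inferring a species difference, pattern first and keep the youngest neurons out of Plus:

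1. Give 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, and check PAX6 and FOXG1.
2. Wash, then apply 2 µg/mL doxycycline for two days.
3. Replate in standard Neurobasal with B27 without vitamin A, changing to Plus after seven days.
4. Include sister wells with immediate Plus and with none.
5. Compare FOXG1, TBR1 and HOXA1 at two weeks. Low TBR1 with high HOXA1 only in the immediate wells would implicate the medium.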